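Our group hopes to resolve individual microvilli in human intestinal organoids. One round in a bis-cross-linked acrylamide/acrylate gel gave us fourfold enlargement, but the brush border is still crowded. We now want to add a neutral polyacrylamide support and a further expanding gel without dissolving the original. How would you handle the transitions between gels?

The usual move is to rinse and recast, but rinsing leaves the unreacted ends of bis attached to the old gel. These vinyl groups can couple it to the new network and may impair swelling.

Exhaust them before adding the support, and again before the final gel. Each time, use 0.2% TEMED with 0.2% ammonium persulfate in water, omitting all monomer, for 2.5 hours at 37 °C. Wash out the initiator before continuing. How much this helps organoids is unknown, so compare expansion and distortion with untreated ones.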